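Perfect overlap between a fluorescent reporter and antibody staining is easily misread as proof of faithful expression. If the reporter retains a fragment of the native protein, the antibody may bind the reporter itself. Two signals with one source will match, right or wrong.

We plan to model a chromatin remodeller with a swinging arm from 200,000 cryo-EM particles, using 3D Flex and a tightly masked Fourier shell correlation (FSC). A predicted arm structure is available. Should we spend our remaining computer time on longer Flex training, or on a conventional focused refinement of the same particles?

Here too, validation compares things with a common ingredient, whose errors can pass for confirmation.

| Reporter | Cryo-EM |
|---|---|
| Fluorescence and staining | Two half-maps |
| Shared fragment | Shared deformation model |
| Overlap | FSC |

The cryo-EM cause is less certain, but the model probably can correlate background noise. A tight mask can conceal this, tempting us to build unsupported side chains.

Choose the focused refinement, which bypasses that model. Compare both reconstructions' unmasked FSCs through to Nyquist. A high-frequency rise unique to 3D Flex suggests overfitting, however clean its masked curve. In that event, use the flexible map only for the arm, filtered to its local resolution or coarser, well clear of the rise. Fit the prediction with distance restraints, then refine the whole model against the focused map, keeping reference restraints.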